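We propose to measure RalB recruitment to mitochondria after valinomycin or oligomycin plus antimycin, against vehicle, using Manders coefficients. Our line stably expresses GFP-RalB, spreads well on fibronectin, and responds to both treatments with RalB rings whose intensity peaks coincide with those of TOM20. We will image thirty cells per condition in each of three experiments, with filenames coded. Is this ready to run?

An overlap coefficient asks two things of a protein: that it come to the organelle, and that it occupy the same pixels. Assays with a second condition can hide true positives, much as fungal spores kept alive by a metal look unprotected if they must also grow while an inhibitor is present. With Ral, this happens after CCCP, when puncta tend to collect next to mitochondria and receive little credit.

Such a loss requires an offset between the signals, however, and under both of your treatments the peaks coincide. The recruited protein lies just where the coefficient looks for it, so overlap is an adequate measure for these comparisons. I recommend running the plan as written, calculating Manders coefficients for each cell and comparing the means from the independent experiments.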